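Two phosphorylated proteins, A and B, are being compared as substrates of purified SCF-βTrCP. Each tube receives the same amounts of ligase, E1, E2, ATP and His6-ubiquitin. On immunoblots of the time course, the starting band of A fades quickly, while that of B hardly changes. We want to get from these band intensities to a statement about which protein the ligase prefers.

Attaching the first ubiquitin removes a molecule from the unmodified band U, so conversion is 1 − U(t)/U(0). Write its initial ligase-dependent slope as v = r × f, where r is the rate with untagged ubiquitin and f is the tag's effect. Then:

vA/vB = (rA/rB) × (fA/fB).

Sharing reagents does not cancel the last factor, because His6 can hinder one substrate and spare another. Nor does A's success reveal fB, which cannot yet be predicted. Therefore, rerun both proteins with untagged ubiquitin, making f = 1, and rank those slopes.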